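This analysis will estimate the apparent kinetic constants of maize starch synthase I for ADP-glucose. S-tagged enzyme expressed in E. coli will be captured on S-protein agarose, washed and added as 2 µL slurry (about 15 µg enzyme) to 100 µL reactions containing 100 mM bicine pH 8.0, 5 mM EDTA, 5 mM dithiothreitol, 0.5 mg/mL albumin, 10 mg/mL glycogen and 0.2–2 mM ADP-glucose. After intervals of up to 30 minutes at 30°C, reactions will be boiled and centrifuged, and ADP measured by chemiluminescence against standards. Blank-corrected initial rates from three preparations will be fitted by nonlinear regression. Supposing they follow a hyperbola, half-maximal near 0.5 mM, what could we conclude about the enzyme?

The beads concentrate your enzyme into a microlitre or two, so ADP-glucose could be consumed faster than it diffuses in. However, it equilibrates through a bead in roughly a second or two. If about 10% of the bulk substrate disappears in five minutes, consumption inside the beads takes roughly 30 seconds, too slow to create much of a gradient. Serious distortion would require rates that exhaust the whole reaction within minutes. With about 2 µM enzyme, your early points need to be linear, but the time courses will show that.

Boiling could release some ADP from ADP-glucose, although blanks matched for concentration and heating subtract this. EDTA limits metal-catalysed breakdown and does not harm this metal-independent enzyme, while bicine, dithiothreitol and albumin should be benign. Agarose may also partly exclude glycogen, lowering the primer concentration the enzyme sees, but that is constant across the series and is covered by calling the constants apparent.

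You could conclude that the immobilised, tagged enzyme follows Michaelis–Menten kinetics over this range, with an apparent Km for ADP-glucose near 0.5 mM at 10 mg/mL glycogen, pH 8.0 and 30°C. Since 2 mM gives about 80% saturation, the apparent Vmax is a modest extrapolation.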